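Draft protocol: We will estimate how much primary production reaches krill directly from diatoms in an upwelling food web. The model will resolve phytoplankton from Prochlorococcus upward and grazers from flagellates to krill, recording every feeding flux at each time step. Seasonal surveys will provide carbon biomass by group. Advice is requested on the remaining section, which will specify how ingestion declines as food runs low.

Comments: Missing brief blooms between outputs would ordinarily be a concern, but you record every step.

The unwritten section sets when each of several unequal rivals gets relief from predation. Granting relief at one abundance probably hands the advantage to the best nutrient competitors. In this web, that would route carbon through cyanobacteria and flagellates and understate the direct path to krill.

A refuge identical across grazers can make diatoms the rarest group and tiny cells dominant, even with upwelling and acceptable chlorophyll. A size-scaled threshold, though unconfirmed experimentally, is the only form known to put diatoms first at the coast.

1. Sum each grazer's prey, weighted by size preference, as F.
2. Calculate ingestion from max(F − T, 0), where T = a·V^0.27 mmol C/m³ and V is grazer volume in µm³, up to about 10⁹; set thresholds for krill from feeding measurements instead, since the scaling is untested at their size and could wrongly stop them feeding.
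3. Run a = 0.012, a = 0.025 and a shared-threshold control.
4. Select a using surveyed group biomass and zooplankton-to-phytoplankton carbon ratios.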